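A clean, normal gene sequence seems to promise that a bacterium will be susceptible to a drug. In Mycoplasma bovirhinis, from cattle, it can mislead. Primers designed from the reference strain overlook a divergent second version of the target gene, and the mutation associated with low susceptibility often sits only there.

Genome analysts meet something similar when they total up repetitive DNA. Their standard software finds scattered elements and short repeated units, but can pass over long arrays lying head to tail. The answer looks believable and may be far too small.

Each tool works well on what it was built to recognise, and gives no warning about the remainder.

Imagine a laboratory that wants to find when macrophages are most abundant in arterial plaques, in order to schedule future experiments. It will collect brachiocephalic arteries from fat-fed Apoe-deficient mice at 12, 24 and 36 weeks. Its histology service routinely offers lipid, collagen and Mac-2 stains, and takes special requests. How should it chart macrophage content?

This is a census of things that come in several varieties, and any variety without the chosen badge will be left off the roll. The convenient Mac-2 stain recognises one protein, galectin-3. Macrophages without it are the counterparts of the second gene and the long arrays. Their share, as it happens, climbs from roughly a third in younger plaques to a large majority in old ones. A Mac-2 curve would sag at its late end and could put the peak months too early.

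Mac-2 thus tracks a subset of macrophages, and the laboratory should request the broader marker CD68 for its census. It should stain for both, along with nuclei, and count across the whole plaque in three to five sections per mouse. Two curves should then be drawn: the CD68 total, which sets the schedule, and the fraction of CD68-positive cells bearing Mac-2, which describes how the cells change.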